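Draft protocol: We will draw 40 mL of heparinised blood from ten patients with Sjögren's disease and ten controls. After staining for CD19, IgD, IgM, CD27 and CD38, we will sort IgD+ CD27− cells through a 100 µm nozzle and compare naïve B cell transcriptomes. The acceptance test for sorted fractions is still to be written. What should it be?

Comments: Cell identity here rests wholly on the selection criteria. Whatever those criteria misclassify, they will misclassify again on reanalysis, so the test needs independent evidence. Should patients have more memory cells inside the gate, memory transcripts would be reported as a naïve cell abnormality.

Such contamination can approach a third with computational gating of sequencing-based protein data. Fluorescence sorts appear much purer and results vary between labs, so measure it locally.

1. Sequence receptors from every donor's fraction, expecting essentially unmutated IgM/IgD.
2. Count mutations per sequence. Isotype misses unswitched memory, and light mutation alone does not prove contamination.
3. Only if contamination is shown, pilot the yield of CD20-low/mid, CD24-low/mid, CD21-mid gates in both groups. These have been tested only computationally, and not in autoimmunity.
4. Compare contamination between groups even after tightening, and include any difference in a sensitivity analysis.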